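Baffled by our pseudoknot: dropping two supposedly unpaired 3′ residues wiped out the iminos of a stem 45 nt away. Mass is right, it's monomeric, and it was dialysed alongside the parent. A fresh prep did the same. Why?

Most likely those two residues are part of the structure. A fold can hinge on one or two terminal nucleotides that look unpaired by prediction or probing. In a pseudoknot, the 3′ end can sit right beside a stem 45 nt away in sequence, and could stabilise it by stacking, pairing or forming base triples. Even one dangling 3′ purine can contribute over 1 kcal/mol, which matters for a marginal stem.

The next possibility is that the truncation favours a competing hairpin. Less likely, the stem still forms but exchanges between conformations, broadening its iminos.

Overlay parent and truncated spectra at 5 °C, ideally near pH 6, then titrate magnesium into an aliquot, up to about 5 mM. If the iminos return at their old shifts, the stem is just destabilised, and those conditions may be your fix. New peaks suggest another fold, which you can identify by NOESY and disfavour by mutation. If nothing returns, SHAPE or DMS probing should distinguish an open stem from one that's paired but broadened.

To find what the tail does, add back one residue, and separately change both to different bases. Rescue by either purine suggests stacking, while a strict base requirement suggests a specific contact. Count it as full rescue only if the parent's peaks return with no new ones, since a construct one residue too short can give a mixture of folds.

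If you just need a working construct, keep the parent. If you were trimming to tidy the 3′ end, use a template with two 2′-O-methyl residues at its 5′ end instead.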